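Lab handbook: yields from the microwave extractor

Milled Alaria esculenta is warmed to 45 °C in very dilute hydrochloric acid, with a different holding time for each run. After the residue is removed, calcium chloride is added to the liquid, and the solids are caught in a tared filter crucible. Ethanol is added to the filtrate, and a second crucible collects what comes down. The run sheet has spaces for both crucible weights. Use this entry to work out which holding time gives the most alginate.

The first crucible's gain in weight is not an alginate mass. Mild acid frees fucoidan but little alginate, and calcium is not selective. The solids can hold more fucose than mannuronic acid, and their weight may overstate alginate severalfold, possibly tenfold or more. Steps 3 and 4 matter most.

1. **Wash both precipitates, then dry and weigh them.** Washing reduces retained salt. Record dry masses of the starting seaweed and residue too, and state whether the seaweed was raw or pretreated.
2. **Hydrolyse a portion of all four materials to free their sugars.** Use 72% sulfuric acid at 30 °C for one hour, then 4% at 121 °C for one hour. Include a known alginate to estimate recovery, because hydrolysis loses some uronic acid.
3. **Measure the sugars by anion-exchange chromatography, and determine ash separately.** Mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin or, in biomass, cellulose as well. Low fucose alone does not prove purity.
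4. **Calculate yield from composition.** Add the two recovery-corrected uronic acid mass fractions and multiply by 0.907, which converts free acids to polymer. With this alginate fraction, yield (%) = 100 × precipitate mass × alginate fraction ÷ dry seaweed mass. Do this for both crucibles, because alginate can escape calcium and come down in ethanol.
5. **Balance each sugar by mass.** The amount released is starting mass × starting fraction − residue mass × residue fraction. The two precipitates together should not exceed it. Percentages alone ignore the mass lost in extraction.
6. **Name each fraction by its measured sugars.** Without them, enter "CaCl₂-precipitated solids, alginate content undetermined". Do not convert that weight to alginic acid or compare it with purified yields.

Evidence on the size of the error is thin, so measure it for each run and borrow no correction factor.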